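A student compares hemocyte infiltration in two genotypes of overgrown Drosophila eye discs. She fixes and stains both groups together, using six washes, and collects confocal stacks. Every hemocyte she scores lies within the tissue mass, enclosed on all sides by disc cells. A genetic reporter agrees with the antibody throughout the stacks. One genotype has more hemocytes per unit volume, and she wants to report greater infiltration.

**1. When can washing decide the outcome of a hemocyte count?**

It can do so when cells sit on the disc's outer surface. Without washes, loosely stuck cells add a large, uneven background. Roughly three or four gentle 10-minute washes expose recruitment as a difference in retention, whereas harsh ones clear both groups. Not every lab finds this, so check surface counts against your own wash series with negative and positive controls.

**2. Does that concern apply to her data?**

It does not, because her cells are enclosed in fixed tissue, where moving buffer cannot sweep them away. Her washes remove unbound antibody, and agreement with the reporter shows that staining reaches the interior.

**3. How should she proceed?**

She should keep her standard protocol, score coded stacks with a single rule for what counts as inside, and divide by tissue volume. She should then compare genotypes with larvae as the independent units and give a confidence interval. If that supports the difference, greater infiltration is the right reading.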